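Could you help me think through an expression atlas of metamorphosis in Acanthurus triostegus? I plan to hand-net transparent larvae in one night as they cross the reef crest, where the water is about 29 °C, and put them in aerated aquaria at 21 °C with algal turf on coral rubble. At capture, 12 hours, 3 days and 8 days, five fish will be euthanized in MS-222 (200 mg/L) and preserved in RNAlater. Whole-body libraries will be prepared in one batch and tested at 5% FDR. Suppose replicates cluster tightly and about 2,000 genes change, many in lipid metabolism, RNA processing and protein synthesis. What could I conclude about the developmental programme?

Suppose the atlas proved wrong despite tight replicates, one library batch and a controlled FDR. The cause would have to be something shared by all fish at a time point, which those safeguards cannot see. Working backwards, euthanasia and preservation are the same throughout, but the capture sample comes from 29 °C water and every later sample from 21 °C.

That is an abrupt 8 °C drop for a tropical ectotherm. With a typical Q10 of two to three, physiological rates would fall by roughly half. Cooled fish also remodel membrane lipids, induce cold-responsive RNA-binding and splicing factors, and adjust ribosome production. These are the very categories observed, and such a response could plausibly involve hundreds to thousands of genes. Comparing only the later samples does not solve this, because acclimation unfolds over days and cooling probably slows metamorphosis itself.

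Captivity could also contribute through netting, confinement and altered food. Handling stress probably matters most in the early samples, while grazing on turf is part of normal settlement. At reef temperature, these would be a reasonable caveat on a transformation that proceeds in aquaria. The sustained cold is likely to be the much larger distortion.

The supportable conclusion is therefore that about 2,000 genes change during metamorphosis combined with cold exposure and captivity. Many changes will be developmental, but this design cannot identify which, and the lipid, RNA-processing and translation signals in particular cannot be assigned to the normal programme. The aquaria should be held at about 29 °C, with fish staged by morphology as well as time. A few wild recruits at matching stages would check for captivity effects. If 21 °C is unavoidable for the main series, a parallel 29 °C series is needed to interpret it.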